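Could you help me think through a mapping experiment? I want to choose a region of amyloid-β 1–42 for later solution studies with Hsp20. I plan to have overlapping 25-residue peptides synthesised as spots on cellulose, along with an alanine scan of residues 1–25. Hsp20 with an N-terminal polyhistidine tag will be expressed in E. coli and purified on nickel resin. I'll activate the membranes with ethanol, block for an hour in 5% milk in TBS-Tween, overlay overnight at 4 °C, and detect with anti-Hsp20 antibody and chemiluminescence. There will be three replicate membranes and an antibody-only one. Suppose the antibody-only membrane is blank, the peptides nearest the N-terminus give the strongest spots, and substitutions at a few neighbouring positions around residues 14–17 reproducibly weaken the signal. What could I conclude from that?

Let's start with what spot arrays rely on: short, accessible peptides that present a linear binding motif. Amyloid-β is disordered as a monomer, which suits the method, but it can self-associate on a crowded spot and become sticky. If stickiness dominated, we'd expect the hydrophobic C-terminal peptides to be brightest, and the alanine scan to single out F19 and F20. We instead have an N-terminal preference and sensitivity around H14, Q15, K16 and L17, so that explanation fits poorly.

Could the tag be binding, perhaps through residual nickel bridging to the peptide's histidines? We'd then expect dependence on H6, H13 and H14, rather than a contiguous patch including non-coordinating residues. It would also need appreciable metal to survive overnight incubation and washing, so it seems unlikely. The blank membrane separately excludes direct antibody binding.

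We can therefore conclude that Hsp20 binds immobilised amyloid-β peptides in a sequence-dependent way, with residues around 14–17 contributing, beside and overlapping the KLVFF aggregation motif. Residues 1–25 are a sensible choice for solution work, with a weakened alanine variant as the negative control. Those studies, ideally with the tag removed, can establish affinity and whether full-length peptide binds similarly, which spot intensities cannot tell us.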